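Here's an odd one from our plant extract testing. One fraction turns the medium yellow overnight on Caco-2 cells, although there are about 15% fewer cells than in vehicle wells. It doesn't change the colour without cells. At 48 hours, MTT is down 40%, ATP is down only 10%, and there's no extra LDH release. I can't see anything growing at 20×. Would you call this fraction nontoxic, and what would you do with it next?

I wouldn't call it nontoxic yet. My best bet is that it impairs mitochondrial respiration and the cells compensate through glycolysis. Extra lactate would turn the medium yellow while ATP holds up and membranes stay intact. MTT reflects reducing metabolism, so its fall needn't mean 40% cell loss.

I'd do the following next:

- Run a dilution series in glucose medium and in glucose-free medium with 10 mM galactose, ideally with dialysed serum. Read ATP at 6 and 24 hours, with 1 µM antimycin A as a positive control. A roughly threefold or greater increase in potency in galactose supports mitochondrial toxicity.
- Measure lactate and glucose in spent medium, normalised to cell count, to confirm increased glycolysis.
- If you can borrow a respirometer, measure oxygen consumption. Inhibitors lower it, whereas uncouplers raise it.
- Add the fraction to ATP standards and an untreated cell lysate, since plant compounds can inhibit luciferase or LDH.

Contamination is less likely given the unchanged cell-free wells, but culture some spent medium and test for mycoplasma if the results don't fit.

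If the effect is confirmed, use the galactose assay to guide subfractionation, and check recovery after washout with direct cell counts. For now, report altered metabolism and slightly reduced cell number without detectable membrane damage at 48 hours.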